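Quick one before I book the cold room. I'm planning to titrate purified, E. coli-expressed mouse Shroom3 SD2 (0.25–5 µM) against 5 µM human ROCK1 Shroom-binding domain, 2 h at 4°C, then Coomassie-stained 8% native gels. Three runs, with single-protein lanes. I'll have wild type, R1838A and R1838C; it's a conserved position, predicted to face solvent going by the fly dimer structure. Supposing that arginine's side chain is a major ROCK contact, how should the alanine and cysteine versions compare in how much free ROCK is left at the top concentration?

The readout is Coomassie-stained protein at the position of unbound ROCK. That band fades when ROCK enters a complex that survives electrophoresis. With no binding at all, it would match the ROCK-only lane throughout the titration, while a separate SD2 band grew. If arginine 1838 is a major contact, both substitutions remove its charge, reach and hydrogen bonding, and neither small side chain can replace them. Facing solvent in the unbound structure is consistent with such a role.

Losing a positive charge could shift SD2 so that it overlaps free ROCK and mimics poor binding. This would require near comigration, which the single-protein lanes would reveal, and it should affect both mutants alike. Weak complexes can also dissociate during the run, exaggerating free ROCK, but that would compress any small difference between the mutants without reversing their relation to wild type.

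An exposed cysteine could also form disulfides between SD2 molecules. To separate the mutants, oxidation would have to affect much of the protein, and alanine would have to retain appreciable binding. With the major contact already missing, there is little binding left to lose. Fresh reductant makes this a minor concern, and oxidised species would probably show in the R1838C-only lane.

For a rough illustration with one-to-one sites and 5 µM of each partner, a dissociation constant of 0.5 µM leaves about 27% of ROCK free. Weakening it tenfold leaves about 62%, and a hundredfold leaves about 92%, before any dissociation in the gel.

R1838A and R1838C should therefore look much alike at the top concentration, each leaving most or nearly all of the ROCK free, with little or no shifted complex. Wild type should clearly deplete the free band, though not necessarily completely. The experiment can go ahead as planned.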